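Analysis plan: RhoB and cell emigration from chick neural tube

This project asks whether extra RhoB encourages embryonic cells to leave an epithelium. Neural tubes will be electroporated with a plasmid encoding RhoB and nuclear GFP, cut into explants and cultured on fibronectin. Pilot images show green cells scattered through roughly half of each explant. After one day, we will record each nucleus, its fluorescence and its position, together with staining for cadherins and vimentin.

**Reference group.** All effects will be estimated against explants from other embryos electroporated with nuclear GFP alone and cultured in separate wells. We will match stage, axial level, explant size and electroporation efficiency.

Unlabeled cells in RhoB explants will be classed as exposed, because they adjoin expressing cells and share their environment. Should they emigrate more readily in response, a within-explant comparison could indicate inhibition when RhoB actually stimulates emigration. Adjusting that comparison by the equivalent ratio in controls would leave the error in place.

**Outcome.** Every cell will be scored as interior, marginal or detached. For any group, E will be its detached count divided by its total count.

**Primary estimate.** We will first report E(all, RhoB) − E(all, control).

**Secondary estimates.** E(unlabeled, RhoB) − E(unlabeled, control) will estimate the response of neighbors. E(green, RhoB) − E(green, control) will estimate the response of expressing cells, including whatever they receive from adjacent cells. We use differences because they stay interpretable when baseline emigration is low.

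**Markers.** Junctional cadherins and vimentin will undergo the same three comparisons, between equivalent positions imaged under one set of conditions. Unlabeled cells will not serve as an intensity standard. Retained cadherin will not be taken to exclude a partial transition.

**Replication.** Each independent electroporation session will include both plasmids and contribute one set of estimates. Variation between pilot sessions will determine how many are needed.

**Interpretation.** Evidence that transgenes drive neighboring cells to detach is limited, and we do not assume that RhoB does so here. Dividing cells can also dilute the plasmid until they appear unlabeled. We will claim a neighbor effect only if separately marked, never-electroporated cells behave differently when combined with RhoB tissue than with control tissue. Within-explant comparisons will be added only if unlabeled cells demonstrably behave alike in both groups.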